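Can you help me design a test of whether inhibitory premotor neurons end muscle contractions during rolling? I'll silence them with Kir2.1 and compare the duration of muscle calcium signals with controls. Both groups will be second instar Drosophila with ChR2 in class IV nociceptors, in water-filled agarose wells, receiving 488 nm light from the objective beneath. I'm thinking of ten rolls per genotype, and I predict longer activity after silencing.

Your prediction depends on seeing activity end, and ten control rolls will probably offer only about two relaxing views. With this stimulation, around 80 percent show the facing muscles contracting, however evenly the directions split. A muscle that rotates away while still bright gives you no duration.

Score the visible phase in about 20 rolls per genotype, since silencing could change the proportions. If relaxation is rare, try far-side stimulation, remembering that your imaging light still activates ChR2. If views remain scarce, expand the collection, starting from six rolls per relaxing view and many more larvae. If you can't afford that, pilot Goro neuron activation and switch only if 20 new rolls contain a higher relaxing share. Some rolling pathways bypass Goro, which matters for your circuit interpretation.

Will these steps definitely get you enough views? No. Neither the new light position nor Goro has been established as a solution, and the sixfold allowance hasn't been tried out.

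Run the pilot, choose one arrangement for both genotypes, and set your sample size in relaxing views.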